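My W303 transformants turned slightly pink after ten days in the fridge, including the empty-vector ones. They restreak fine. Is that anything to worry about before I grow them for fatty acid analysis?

No, that is normal for W303. It carries the ade2-1 mutation, so a red pigment accumulates as adenine runs low, regardless of your insert. For the fatty acid cultures:

1. Start from freshly restreaked colonies on selective plates, and make glycerol stocks if you haven't already.
2. Supplement the medium to about 40 to 80 mg/L adenine, including during induction, so that it doesn't limit growth. Treat the controls identically.
3. Pick typical, well-grown colonies. Tiny ones that stay white may be petites, which often grow and induce poorly on galactose. If in doubt, patch onto a glycerol plate, where petites won't grow.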